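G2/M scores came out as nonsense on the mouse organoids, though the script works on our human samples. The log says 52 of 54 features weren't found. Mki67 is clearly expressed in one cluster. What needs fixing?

You're almost certainly giving human gene symbols to a mouse dataset. Seurat's built-in G2/M list has 54 genes written like MKI67, whereas your matrix uses Mki67. Matching is case sensitive, so the score rests on just two features.

- Convert both the S and G2/M lists to mouse orthologs, using gprofiler2's gorth function or an MGI homology table, and save the result for reuse.
- For a quick fix, apply stringr::str_to_title to each list in cc.genes.updated.2019. That recovers nearly everything, although older annotations call Pimreg and Jpt1 by their previous names, Fam64a and Hn1.
- Use setdiff against your row names to see what is still missing. A few absent genes are fine. If dozens remain, check that you're scoring the full RNA assay, since an integrated assay may hold only variable genes, and that the rows are symbols rather than Ensembl IDs.

Rerun CellCycleScoring on normalized data. The Mki67 cluster should now score high for G2/M, with Top2a, Cdk1 and Ccnb1 in agreement, while differentiated cells should mostly be called G1, which also includes noncycling cells.

If you regressed out the old scores, redo the scaling or SCTransform and everything downstream. It's also worth making the script stop whenever fewer than about 80% of the markers match.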